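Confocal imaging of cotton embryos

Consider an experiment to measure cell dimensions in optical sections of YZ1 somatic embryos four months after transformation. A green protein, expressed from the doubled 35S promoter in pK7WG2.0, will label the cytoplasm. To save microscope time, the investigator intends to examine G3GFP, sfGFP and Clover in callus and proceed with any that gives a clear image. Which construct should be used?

All three will pass that inspection, but G3GFP becomes pale in four-month embryos, whereas sfGFP and Clover remain bright. Their brightness shows that the shared promoter works at this stage. Callus images therefore cannot identify a suitable embryo label. Any untested variant must be assessed after differentiation, in about ten independent lines beside ten with a recommended green reporter, because fading might reflect either the protein or silencing in individual lines. For these optical sections, use sfGFP or Clover and maintain several independent lines.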